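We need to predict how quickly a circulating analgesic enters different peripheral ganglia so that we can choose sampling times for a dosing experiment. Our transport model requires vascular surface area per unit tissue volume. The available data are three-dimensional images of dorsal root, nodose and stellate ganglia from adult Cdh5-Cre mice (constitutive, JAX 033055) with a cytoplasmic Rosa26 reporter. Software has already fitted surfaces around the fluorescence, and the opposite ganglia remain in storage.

A model built on the existing surfaces would probably predict entry into sensory ganglia that is too fast, leading us to sample too early. With this driver, almost all dorsal root and nodose neurons are recombined, so the software would count their outlines as vessel wall. Stellate neurons remain unlabeled, which means that the bias would not cancel between ganglia. The suspected origin is temporary embryonic Cre expression, whose effect persists into adulthood.

We will therefore rebuild the model's input. The stored ganglia will be stained for an endothelial marker and NeuN. For each ganglion type, we will divide the number of reporter-positive neurons by the total number of neurons, checking background in reporter-negative littermates. The pattern has limited support across reporter alleles, so these counts will establish it for our cross.

Surfaces will then be fitted only to marker-positive tubes. Their area divided by tissue volume will enter the transport model, and sampling times will be chosen from those predictions. Any additional dorsal root ganglion imaging will use Tie2-Cre, which labels endothelium and blood lineages while sparing the neurons there.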